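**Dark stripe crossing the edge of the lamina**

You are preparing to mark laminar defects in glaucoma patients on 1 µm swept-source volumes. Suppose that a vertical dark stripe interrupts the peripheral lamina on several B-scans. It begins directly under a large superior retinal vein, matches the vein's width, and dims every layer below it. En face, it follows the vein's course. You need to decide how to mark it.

**Interpretation.** A gap confined to the deep tissue beside the lamina, with no vessel to account for it, can be a false band caused by polarization-dependent detection. That kind needs polarization-independent imaging before it is accepted as disinsertion. This stripe, however, starts at a vein, well above the lamina and sclera, and tracks that vein across the disc. It is an ordinary vessel shadow. Blood scatters and absorbs the beam, leaving less light for everything underneath.

**Action.** Mark the vein on the en face image and mask the shadowed columns in each affected B-scan. Treat the lamina within the mask as not assessable, and leave it out of thickness measurements. Examine the insertion on both sides, where illumination is normal, using your usual criteria. There is no reason to order a polarization-diversity scan for this stripe, since the shadow would still be there.

**Record.** Enter "vessel shadow" at that location, leave it out of the defect count, and continue grading the rest of the disc.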